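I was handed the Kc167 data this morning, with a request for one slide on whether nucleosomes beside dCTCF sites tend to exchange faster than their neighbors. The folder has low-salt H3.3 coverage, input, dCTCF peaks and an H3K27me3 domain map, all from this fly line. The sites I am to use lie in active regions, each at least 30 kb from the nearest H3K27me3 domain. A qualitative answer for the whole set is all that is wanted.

Most people would average H3.3 over the sites and take enrichment as a sign of quicker exchange, and I will do just that. I would distrust it for dCTCF at the edge of an H3K27me3 domain, where H3.3 peaks while new-histone labeling drops below the flanks. But mine are all 30 kb or more from a domain, and dCTCF sites away from boundaries do not show that mismatch. So I will normalize to input, compare center with flanks, and present any enrichment as likely faster turnover on average.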